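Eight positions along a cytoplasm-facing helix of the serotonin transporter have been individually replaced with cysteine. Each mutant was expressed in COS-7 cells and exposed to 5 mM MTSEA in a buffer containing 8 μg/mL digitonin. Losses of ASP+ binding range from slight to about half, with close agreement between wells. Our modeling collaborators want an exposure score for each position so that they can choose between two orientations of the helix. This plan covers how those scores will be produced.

The existing percentages cannot serve as exposure scores. Each is the product of how much protein was modified and how much modification impairs binding. Too little detergent lowers the first term and can make an exposed position look buried. Neither close replicates nor a large excess of nominally permeant MTSEA rules this out.

The first and most important stage is to establish access. Starting with the most responsive mutant, vary digitonin from zero to beyond 25 μg/mL, and at each level apply 1 μM to 5 mM MTSEA for five minutes. Wash and measure binding, since uptake collapses in permeabilized cells. Use 10 μM ASP+, count only plasma membrane fluorescence, and deduct what persists in 10 μM fluoxetine. Express results relative to reagent-free wells with matching digitonin.

Select the smallest dose beyond which inhibition stops growing, provided binding is preserved. Verify that this dose alone almost eliminates APP+ accumulation but leaves a clear membrane outline of ASP+. If binding fails before inhibition levels off, report access as unresolved and withhold the scores.

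The second stage is to remeasure all eight mutants with full MTSEA curves at the selected dose. Retest any partial responder with more detergent. Treat its effect as truly partial only if it is stable against increases in both detergent and reagent. Include the parent construct without the added cysteine, and score only mutants that react much faster than it does.

The third stage is to calculate each score as the rate constant k = ln(2)/(t × IC50). Here t is 300 seconds, and IC50 is the molar concentration producing half of that mutant's maximal loss.

The modelers will receive these rates with two qualifications. An unresponsive position may be either inaccessible or modified without consequence. A responsive position does not necessarily contact substrate.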